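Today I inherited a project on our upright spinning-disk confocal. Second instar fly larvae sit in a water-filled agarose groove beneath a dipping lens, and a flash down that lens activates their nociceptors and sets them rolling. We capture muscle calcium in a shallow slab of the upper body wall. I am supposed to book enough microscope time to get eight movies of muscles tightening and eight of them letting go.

Ordinarily I would book sixteen rolls and assume an even split, but that would leave me short of relaxation. Larvae roll toward their nociceptive input, which here comes from the lens, so my slab should mostly catch muscles contracting into the C-bend. At roughly one relaxing view in six, I need about fifty rolls. That rate is uncertain on this microscope, so I will tally phases during the first session, separately from rotation direction. If fifty is impractical, I will drive the downstream Goro neurons, which can give both views.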